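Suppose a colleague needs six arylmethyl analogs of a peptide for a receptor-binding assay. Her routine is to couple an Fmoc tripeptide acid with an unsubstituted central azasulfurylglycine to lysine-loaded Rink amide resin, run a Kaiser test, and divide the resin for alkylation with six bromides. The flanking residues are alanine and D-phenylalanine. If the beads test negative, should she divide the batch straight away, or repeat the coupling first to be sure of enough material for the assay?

Neither choice secures her analogs. This fragment can transfer mainly its N-terminal residue, leaving most chains without the azasulfurylglycine she means to alkylate. Those chains have no free amine, so they pass the Kaiser test and cannot be rescued by recoupling. The evidence is thin, but she can check by cleaving 5–10 mg of coupled resin for LC-MS.

The important change comes before activation. She should prepare the tripeptide tert-butyl ester with N-terminal Alloc and put Fmoc on the sulfonyl-bound hydrazide nitrogen. This takes Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature, and costs about a third of the material. After 1.5 hours in 1:1 TFA/dichloromethane, the acid couples intact with diisopropylcarbodiimide and HOBt (1.25 equivalents of all three, DMF, 18 hours).

Once the resin is capped, two 30-minute treatments with 20% piperidine expose that nitrogen for alkylation while Alloc stays on. She should use the protected fragment and divide the batch only after LC-MS confirms full incorporation.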